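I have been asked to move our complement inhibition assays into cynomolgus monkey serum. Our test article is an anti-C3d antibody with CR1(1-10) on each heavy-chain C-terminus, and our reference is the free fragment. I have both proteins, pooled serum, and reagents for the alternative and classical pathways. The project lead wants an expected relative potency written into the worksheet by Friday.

The two CR1 units are tethered, which matters most where C3b is clustered. One bound unit can probably help its partner reach a neighboring C3b. In human serum, this format is roughly 6 to 12 times as potent as monomer in the alternative pathway, but only about twice as potent in the C4b-based classical pathway. If I just counted domains, I could mistake damaged material for normal.

So my worksheet needs two entries. For each pathway, I will calculate R = IC50(monomer)/IC50(fusion), using moles of intact protein, the same plate and identical serum dilution. I will titrate widely enough to capture both plateaus.

I cannot assume the human figures transfer. They come from one protein family, the mechanism is inferred, and monkey C3b may bind differently. I will measure both ratios afresh in independent runs with verified intact material, then confirm the pattern by hemolysis.

Friday's entries will be marked provisional. If the alternative-pathway ratio comes out near two, I will check for clipping before blaming the species.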